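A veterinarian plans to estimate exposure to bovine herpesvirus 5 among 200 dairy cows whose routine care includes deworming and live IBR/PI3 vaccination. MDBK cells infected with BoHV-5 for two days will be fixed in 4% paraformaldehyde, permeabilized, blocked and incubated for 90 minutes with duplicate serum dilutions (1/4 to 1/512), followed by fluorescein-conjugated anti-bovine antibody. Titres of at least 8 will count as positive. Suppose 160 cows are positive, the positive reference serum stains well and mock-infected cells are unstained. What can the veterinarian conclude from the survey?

The reference serum shows that the assay detects antibody, and the mock-infected cells show that staining depends on viral antigen. Neither tells you which virus raised the antibody. That matters because the live IBR vaccine contains BoHV-1, a very close relative of BoHV-5 that shares much of its antigenic makeup. Fixed, permeabilized infected cells display a broad range of these conserved proteins.

For this to spoil the survey, vaccine antibodies need only stain at a 1/8 dilution, which is expected in routinely vaccinated cows. Vaccination alone could account for all 160 positives while every control behaved perfectly. Raising the cutoff would not help reliably, because titres after vaccination and infection overlap.

You can conclude that 80% of the cows have antibodies reacting with BoHV-5-infected cells, most likely largely from IBR vaccination, possibly with field BoHV-1 or BoHV-5 infection contributing. You cannot report 80% BoHV-5 exposure, or estimate it from these data. Before running the survey, test paired pre- and post-vaccination sera from a few previously seronegative animals. Estimating exposure would require a type-specific assay validated in vaccinated cattle, since even neutralization tests cross-react. Type-specific PCR can confirm shedding or clinical cases, but swabs will miss latent infections.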